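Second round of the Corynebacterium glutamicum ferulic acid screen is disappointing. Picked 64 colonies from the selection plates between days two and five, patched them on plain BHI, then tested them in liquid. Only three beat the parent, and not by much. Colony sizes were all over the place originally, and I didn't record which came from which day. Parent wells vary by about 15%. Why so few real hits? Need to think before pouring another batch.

My best bet is that the selection was leaky and most picks were ordinary cells. With 15% scatter, even the three hits could be noise. These are the causes worth considering, likeliest first.

1. The plates became permissive. C. glutamicum degrades ferulic acid, so over five days the background could have cleared enough for sensitive cells to grow, which fits the mixed sizes. I should plate fewer cells, use a dose that holds back the parent throughout, and favour early, isolated colonies.

2. The liquid assay is hiding modest gains. I need four to six scattered replicates, matched precultures and starting densities, and buffer in the edge wells. I'll compare lag and growth rate at a dose that roughly halves the parent's rate, since final density can converge once the compound is consumed.

3. The tolerance was temporary adaptation, lost on plain BHI. I'll keep that passage because it weeds these out, but restreak on ferulic acid before the liquid test.

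4. Plates and liquid select for different things. Toxicity depends strongly on pH, so I should match medium, pH and solvent, checking pH after adding the acid.

The quickest way to separate these uses the patches I already have. I'll grow all 64 and the parent without ferulic acid, then spot matched dilutions on a few fresh plates at zero, the original dose and 1.5 times that, photographing daily. Picks that look like the parent point to escape or adaptation, and the parent appearing by day five confirms leakiness. Picks that win on agar point to the liquid assay or mismatched conditions. Meanwhile, I'll freeze the three and retest each from three separate colonies.

The big batch can wait for those results. Next time I'll mark new colonies daily, record their sizes and include a parent-only plate at the same density. If no dose separates cleanly, I'll switch to serial transfers in liquid, diluting early into fresh ferulic acid.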